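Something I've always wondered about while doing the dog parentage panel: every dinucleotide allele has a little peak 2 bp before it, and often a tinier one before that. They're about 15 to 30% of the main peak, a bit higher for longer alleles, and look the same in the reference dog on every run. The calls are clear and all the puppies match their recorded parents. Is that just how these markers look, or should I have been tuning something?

That's just how dinucleotide markers look, and there's nothing you should have been tuning. The little peaks are stutter. During PCR the strands occasionally slip out of register by one repeat, giving a product 2 bp shorter, and a second slip gives the tinier peak at 4 bp. Longer uninterrupted repeats slip more often, so 15 to 30%, rising with allele length, is what I'd expect.

The one place it takes a little care is a heterozygote with alleles 2 bp apart. Stutter from the longer allele sits under the shorter one, usually making the shorter peak the taller of the two. A homozygote has just the usual small peak in front. If that preceding peak is ever well above the normal proportion for the marker, look at it by eye before accepting the call.

With clear calls and a consistent reference dog, I'd leave the conditions alone. A saved example of a homozygote and an adjacent heterozygote for each marker is handy when someone else learns the panel.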